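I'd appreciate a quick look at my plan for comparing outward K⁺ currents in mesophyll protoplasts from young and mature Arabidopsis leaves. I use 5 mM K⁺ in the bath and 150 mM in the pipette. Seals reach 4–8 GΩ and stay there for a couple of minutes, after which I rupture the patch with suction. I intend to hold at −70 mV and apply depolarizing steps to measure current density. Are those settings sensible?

Yes, go ahead with −70 mV. Negative holding becomes a concern when leaf protoplasts slip into whole-cell mode before a gigaseal exists. Those cells often develop a mounting inward current and are lost, which is the reason for keeping them at 0 mV. Yours have stable seals of several gigohms before you rupture the patch, so that reason does not apply.

Your hold also suits the question, because it lies fairly near E_K and keeps the depolarization-activated outward channels mostly shut between pulses.

After break-in, allow a few minutes for exchange with the pipette solution. Record capacitance and access resistance, and compensate for series resistance. Step in 20 mV increments to about +80 mV, making the pulses long enough for the current to approach a plateau. Return to −70 mV between pulses until the channels have closed again.

Subtract the instantaneous current from the plateau to obtain the time-dependent component, divide by capacitance, and plot against junction-corrected voltage. Use the same timing and the same seal and access criteria for both leaf ages.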